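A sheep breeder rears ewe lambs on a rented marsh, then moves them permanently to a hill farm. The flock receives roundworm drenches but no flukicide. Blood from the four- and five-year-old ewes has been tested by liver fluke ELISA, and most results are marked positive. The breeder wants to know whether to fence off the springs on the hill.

**1. Why should you follow uninfected sheep on the hill before buying fencing?**

Only new infections show that the hill transmits fluke. Flukes from the marsh can survive for years in untreated sheep, so most old ewes could be positive even on safe ground. Graze seronegative sheep solely on the hill, repeat serology at the season's end, and test faeces in late winter, since antigen and eggs appear after antibodies.

**2. What more can the existing flock tell you?**

Obtain numerical ELISA values across age groups, plot them against age, and add coproantigen tests or egg counts. Declining antibodies with few eggs favour old infection. Consistently high values with strong faecal results raise suspicion of reinfection. These patterns come from limited cattle observations and may be less distinct in sheep, so check them against your seronegative group. Eggs alone cannot date an infection.

**3. Which outcome would justify control on the hill?**

Seroconversion without other exposure would justify it. If the group stays negative, concentrate on marsh-reared stock and recheck after an unusually wet year.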